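Selenite stays stuck to marine algae through a saline rinse, I read today. Once the cells are extracted, it gets counted as internal selenium. The cure is repeated washing with phosphate, watching selenite fall to a plateau while the organic forms hold steady. What I take from this is that an extract keeps no record of where its contents sat.

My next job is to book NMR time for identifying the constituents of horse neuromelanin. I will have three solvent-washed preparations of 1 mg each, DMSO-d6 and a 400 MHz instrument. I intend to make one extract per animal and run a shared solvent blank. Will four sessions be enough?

I too would be treating everything released as a constituent, although surface material comes off as well. My granules are the algae, and any adhering compounds are the selenite. All three animals could agree on an exaggerated aromatic content, with a spotless blank.

In human pigment, the first extract's 7.2 ppm peak vanishes after two or three extractions. For horses that is only a suspicion, so I'll extract each pellet at least three times, stirring very slowly for 48 hours in 0.7 mL of fresh solvent. That means nine water-suppressed spectra of roughly 8,000 scans, since perhaps 5% dissolves. I'll also book diffusion runs to flag small, fast molecules, and postpone assignments until I have both comparisons.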